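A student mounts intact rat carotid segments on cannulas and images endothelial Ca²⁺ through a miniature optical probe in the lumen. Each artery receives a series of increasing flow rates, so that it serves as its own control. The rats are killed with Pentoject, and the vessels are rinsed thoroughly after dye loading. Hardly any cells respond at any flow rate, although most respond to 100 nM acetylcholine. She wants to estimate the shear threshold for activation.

**1. Can she conclude that the threshold lies above the range tested?**

She cannot. Pentoject, a pentobarbital formulation, can leave rat carotid endothelium almost unresponsive to flow even after dissection and rinsing. That exposure precedes mounting, so a different instrument cannot avoid it, and comparisons within one artery cannot cancel it.

**2. Why does the acetylcholine result fail to reassure?**

It shows that the cells are alive, loaded and able to respond to an agonist. Shear appears to work through the release of endothelial acetylcholine, a step that the applied agonist would leave untested.

**3. What should she do next?**

She should verify luminal flow, then compare a few rats given her Pentoject with a few killed by an approved CO₂ procedure and femoral exsanguination. In each artery, she should count responders to agonist-free flow at about 2–2.5 dyn/cm², and separately to acetylcholine. If flow works only after CO₂, she should measure the threshold afresh using CO₂. Euthatal appears to preserve the response, but evidence on brands is limited, so any substitute needs the same check.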